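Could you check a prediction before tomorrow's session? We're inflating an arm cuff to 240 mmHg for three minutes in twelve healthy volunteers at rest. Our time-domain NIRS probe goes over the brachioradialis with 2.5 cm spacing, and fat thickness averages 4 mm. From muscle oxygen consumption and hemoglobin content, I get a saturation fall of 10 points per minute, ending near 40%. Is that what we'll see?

Plan on about 4 points per minute. The minimum is baseline minus rate times duration, so expect 70 − 4 × 3 = 58% if the slope holds.

Your estimate resembles what a clinical continuous-wave oximeter can show. Reported saturation depends on the sampled volume and algorithm, so time-domain readings need not match consumption arithmetic or fall faster because they can sense deeper. Always start from values for a similar instrument, spacing and muscle. Support for this figure is limited, so check your first volunteers' first-minute slopes, with the finger pulse confirmed absent.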